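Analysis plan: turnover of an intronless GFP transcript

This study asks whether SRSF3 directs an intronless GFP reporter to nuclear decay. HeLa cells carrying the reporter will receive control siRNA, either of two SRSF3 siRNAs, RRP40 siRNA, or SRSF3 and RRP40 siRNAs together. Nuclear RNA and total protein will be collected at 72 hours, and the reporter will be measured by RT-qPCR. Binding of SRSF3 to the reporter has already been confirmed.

Protein measurements will be assessed first, because SRSF3 depletion in HeLa also reduces the exosome adaptor NEXT and could thereby stabilize the reporter regardless of binding. All conditions will be blotted for its subunits RBM7, ZCCHC8 and MTR4, together with SRSF3, RRP40 and tubulin. As the magnitude of the reduction is poorly defined, bands will be read against a control dilution series. A promoter upstream transcript will report general NEXT activity, with the RRP40 knockdown as its positive control.

If the subunits and this substrate are unchanged by SRSF3 depletion, collateral loss will be judged unlikely. If any subunit falls or cannot be measured, we will report that SRSF3 promotes turnover directly or indirectly, and state that NEXT loss could explain much or all of any increase. Neither agreement between siRNAs nor a nonadditive double knockdown will alter this wording, since both mechanisms predict them.

Direct targeting will then be tested by measuring decay of a binding-site mutant in nuclear and cytoplasmic fractions of undepleted cells.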